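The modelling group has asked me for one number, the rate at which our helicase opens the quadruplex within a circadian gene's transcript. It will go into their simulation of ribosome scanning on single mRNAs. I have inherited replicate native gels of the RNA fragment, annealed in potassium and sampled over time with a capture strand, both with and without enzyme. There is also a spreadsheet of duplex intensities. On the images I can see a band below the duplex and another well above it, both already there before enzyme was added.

Normally I would fit an exponential to the duplex values, but that curve pools every structure that releases a strand. The upper band could be intermolecular quadruplex, and it could be the sole source of product. I might hand the modellers a rate for breaking up RNA assemblies that their simulation does not contain.

So I need to go back to the images. I will confirm identities with folded RNA, a duplex marker and a lithium-annealed sample, expecting less upper band in lithium. Then I will express every species as a fraction of all the RNA in its lane and plot the time courses.

Their number must come from the lower, intramolecular fraction, m. If 1 − m(t)/m(0) rises beyond the capture-only control across replicates, I will fit m(t) = c + A·exp(−kt) and send k with the starting abundance. It is only an apparent rate, since refolding before capture is invisible and the forms might interconvert.

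If m holds steady, I will check the enzyme on a two-tetrad quadruplex and tell them that unfolding was undetectable. The duplex rate cannot stand in for it.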